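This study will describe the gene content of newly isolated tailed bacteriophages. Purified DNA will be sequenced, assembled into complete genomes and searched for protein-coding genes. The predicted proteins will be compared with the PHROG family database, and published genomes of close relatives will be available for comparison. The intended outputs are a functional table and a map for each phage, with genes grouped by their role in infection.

Functional labels originate as names given to whole families and pass to each new member. Match statistics therefore support membership only, and shared labels among relatives will not count as confirmation.

1. We will compare HHblits profiles, built against UniRef30, with PHROG (probability ≥80%, E ≤1e-4).
2. We will flag duplicates of normally single roles.
3. We will search every profile, named or not, against pdb70 (probability >80%, E <1e-3) and inspect coverage.
4. We will assess which candidate function fits the pathway of adjacent genes.
5. Concordant structure and context will overrule even the strongest family hit, with the original label, release and evidence archived. Conflicting or uninformative cases will be reported as uncertain. Unusual position will not suffice.
6. We will verify that the arrangement recurs in relatives and that essential roles remain covered.

Particular attention will go to phrog_800. Its September 2021 label, "terminase small subunit", is contradicted in Kuttervirus by a separate terminase pair, nucleotide metabolism neighbors and deoxynucleoside kinase structural matches. All reassignments will be described as putative.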